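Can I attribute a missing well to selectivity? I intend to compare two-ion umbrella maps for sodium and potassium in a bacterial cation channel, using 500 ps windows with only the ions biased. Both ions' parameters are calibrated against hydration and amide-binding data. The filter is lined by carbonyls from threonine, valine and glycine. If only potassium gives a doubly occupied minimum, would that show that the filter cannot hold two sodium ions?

Best answer. Ion parameters are the standard objection, but yours are calibrated for the interactions that matter.

Your comparison also relies on two sets of short runs each equilibrating whatever you haven't biased. A rarely crossed internal barrier can leave the sets with different conformations by luck, and that difference then gets credited to the variable you changed.

Suppose the valine flips in some sodium windows and reorients its carbonyl. You could lose a real sodium well and call it selectivity, despite perfect histogram overlap. This is only a possibility for your channel, so plot the threonine and valine torsions for every window and look for isolated jumps or dependence on loading.

When a residue coordinates through its backbone, its side chain can decide whether a minimum appears without ever approaching the ion. If a torsion is flagged, recompute both ions' maps once per rotamer, with an identical dihedral restraint across each set, and unbias the sets separately. Then obtain that torsion's free-energy profile with zero, one and two ions of each kind held in the filter. Your interpretation is supported if the sodium well is still absent in the rotamers that those profiles show to be populated.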